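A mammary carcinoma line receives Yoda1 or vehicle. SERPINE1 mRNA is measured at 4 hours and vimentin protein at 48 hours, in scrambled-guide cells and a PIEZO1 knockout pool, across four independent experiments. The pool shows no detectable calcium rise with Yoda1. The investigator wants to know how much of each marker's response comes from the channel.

Let Yoda1 multiply a marker by P through PIEZO1 and by Q through other routes. Assuming these factors combine independently, the control's treated/vehicle ratio is PQ, and a true null's is Q. Taking logarithms makes the contributions additive, so the share retained is:

R = log Q / (log P + log Q) = log(knockout fold change) / log(control fold change).

Full dependence gives zero, and independence gives one. A small denominator destabilizes R, so report an interval and test the genotype-by-treatment interaction, matched by experiment.

Nothing in a brief calcium recording fixes Q for vimentin two days later. Q is often near one, even after four days, but an attenuated early transcript response can coexist with a largely retained protein response. Findings vary between laboratories, so calculate R separately for your SERPINE1 and vimentin data.

Finally, the derivation assumed a true null. Functional cells in a pool contribute some of P to the numerator, inflating R. Repeat the measurement in validated null clones before interpreting a residual as off-target.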